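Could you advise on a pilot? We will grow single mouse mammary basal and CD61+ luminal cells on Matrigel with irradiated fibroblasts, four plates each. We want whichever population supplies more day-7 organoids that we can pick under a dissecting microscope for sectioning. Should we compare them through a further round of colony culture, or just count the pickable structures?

Your count has a size requirement, and such requirements can exclude one class of real cases. Genomicists meet this when a minimum length makes them overlook short stretches of DNA carried along by mobile elements. In mammary cultures, inspection misses about half the productive luminal wells because their clones are small, which can invent a difference in progenitor frequency.

For that to mislead you, though, the overlooked clones must belong to the quantity you want. You want organoids that can be picked on day 7. Hidden luminal clones will probably be there, but finding them would add nothing to your supply.

So count directly. Use the same picking criterion for both populations, divide qualifying wells by wells seeded, and choose the population with the higher yield of pickable organoids.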